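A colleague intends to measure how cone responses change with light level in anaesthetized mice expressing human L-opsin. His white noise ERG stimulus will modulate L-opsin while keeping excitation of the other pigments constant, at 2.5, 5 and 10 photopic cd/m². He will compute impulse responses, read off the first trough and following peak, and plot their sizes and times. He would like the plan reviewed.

These are the mice and luminances in which a rod-isolating stimulus can produce an upside-down, cone-like response. Experience of that varies among labs, so if he ever adds a rod condition, he should check its sign against repeated cone and noise recordings.

Here, however, he is driving L-opsin directly, and that cone response has normal polarity. The trough and peak are the features he takes them for. With the usual attention to repeatability and noise, he should go ahead and pick peaks as planned at all three levels.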